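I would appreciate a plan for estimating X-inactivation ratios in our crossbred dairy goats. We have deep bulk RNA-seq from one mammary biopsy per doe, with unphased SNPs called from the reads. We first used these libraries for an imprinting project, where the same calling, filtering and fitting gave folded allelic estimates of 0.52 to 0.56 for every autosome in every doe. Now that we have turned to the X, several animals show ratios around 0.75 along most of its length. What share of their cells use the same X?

You can estimate the X ratio and read it as a cell fraction in the usual way. That reading fails when a sample is also imbalanced on its autosomes, as some public livestock samples are, possibly from pooling, contamination or chimerism. The warning sign is a folded estimate of at least 0.60 on either autosome closest in size to the X. Your imprinting work puts every autosome below that in these very libraries, so there is no further control to run and no doe to exclude on that account.

1. Use counts corrected for mapping bias. Require ten reads for each allele, and retain the most deeply covered SNP in each gene.

2. Discard SNPs whose reference fraction, averaged over the does, is below 0.40 or above 0.60.

3. Remove pseudoautosomal and escape regions, which express both copies and pull the estimate toward balance. To locate them, take does with provisional estimates of at least 0.70 and flag megabase bins averaging under about 0.65. Lower both thresholds if too few does qualify.

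4. Convert each remaining reference fraction r to x = max(r, 1 − r), since you do not know which X carries the reference allele.

5. For each doe with at least ten SNPs, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, keeping μ between 0.5 and 1.

6. Report μ as the approximate share of biopsied cells with the same active X. A fitted 0.75 means about three cells in four, although it does not tell you which parent supplied that X.

Describe values below 0.60 as hard to distinguish from balance. Also, a doe with almost complete skew can be missed, because her heterozygous sites will look homozygous in RNA. If one has unexpectedly few X-linked SNPs, you will need DNA genotypes to settle it.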